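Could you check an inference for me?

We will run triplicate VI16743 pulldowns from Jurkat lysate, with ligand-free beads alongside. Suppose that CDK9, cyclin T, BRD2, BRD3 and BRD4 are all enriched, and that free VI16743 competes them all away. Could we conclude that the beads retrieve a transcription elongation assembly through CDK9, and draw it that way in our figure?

You would be inferring one point of attachment from proteins that arrive and leave together. Proteins that each grip the compound separately behave that way too, since the free compound displaces binders and passengers alike.

Your figure could therefore turn three targets into accessories of CDK9, which broad-spectrum beads collect anyway. BRD2 and BRD3 don't even have the C-terminal motif that connects BRD4 to it.

VI16743 is one of several dissimilar kinase ligands that enrich this trio, including ones with no obvious acetyl-lysine mimic. Describe each as a "putative direct binder, probably through its bromodomains; indirect capture not excluded." Before drawing any connections, titrate a BET bromodomain inhibitor and, separately, a selective CDK9 inhibitor. Loss with the first and retention with the second would support direct binding, whereas following CDK9's curve would support your assembly.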